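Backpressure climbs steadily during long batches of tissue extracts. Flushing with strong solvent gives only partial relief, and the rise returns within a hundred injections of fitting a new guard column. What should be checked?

My best bet is fine particles or precipitated protein blocking the guard inlet, since solvent removes lipids but leaves solids behind. Check pressure with the column removed, then the guard too. If the column is responsible, backflush it to waste if permitted. If pressure stays high without either, check the needle seat and tubing.

Mix some extract with starting mobile phase, and leave another aliquot overnight at autosampler temperature. Haze or a pellet means material is precipitating after cleanup. Precipitate with three volumes of cold acetonitrile, spin, dilute to starting conditions, chill, and spin again at 16,000 g for 15 minutes. Add a 0.2 µm inline filter, with SPE as the fallback.

If blanks also raise the pressure, replace the aqueous mobile phase and inspect the pump and injector seals.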